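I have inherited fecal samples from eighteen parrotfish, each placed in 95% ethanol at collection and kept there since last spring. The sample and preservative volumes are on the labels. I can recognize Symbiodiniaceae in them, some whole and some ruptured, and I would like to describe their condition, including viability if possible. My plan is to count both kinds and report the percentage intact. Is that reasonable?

Yes, go ahead with the intactness count. It would sell your samples short if they had been fixed in 10% formalin, because Symbiodiniaceae fixed alive that way reportedly still exclude trypan blue and can be told from cells already dead. Yours went into 95% ethanol, which makes membranes permeable and extracts pigment. Dye uptake would not tell you which cells were alive at collection, so structure is the appropriate thing to score.

1. Write down your categories before looking at the samples. An intact cell should have a continuous outline and retain its contents. A damaged cell should be recognizably a symbiont but torn or partly emptied. Do not count paleness or slight shrinkage as damage, since ethanol causes both.
2. Transfer a measured aliquot into buffer by gentle centrifugation and resuspension, noting any change in volume.
3. Break up clumps briefly, treating every tube alike so that handling does not create differences between fish.
4. Filter through 120 µm and then 20 µm nylon mesh, and retain the filtrate.
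5. Make eight hemocytometer counts under brightfield with a 20× objective. Look for round cells of roughly 6–12 µm with a pyrenoid or accumulation body, checking doubtful ones at higher power.
6. Calculate 100 × intact/(intact + damaged) for each fish. For density, multiply the chamber concentration by the total dilution from preservation and resuspension.
7. Summarize across the eighteen fish. Keep any without detectable cells as zeros in the density average, and leave their percentage undefined.

Call the result the percentage morphologically intact, and state that viability was not measured. Dead cells can look whole, preservation may have damaged others, and fully digested cells are missing from the count, so the figure does not describe survival through the gut.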